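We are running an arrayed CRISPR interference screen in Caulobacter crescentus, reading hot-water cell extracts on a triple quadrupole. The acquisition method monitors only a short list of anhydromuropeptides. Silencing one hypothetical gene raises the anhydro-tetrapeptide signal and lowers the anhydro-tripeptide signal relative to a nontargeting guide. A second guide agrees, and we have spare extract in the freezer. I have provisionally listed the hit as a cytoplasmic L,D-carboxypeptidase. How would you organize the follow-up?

Add transitions for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide, and reinject the frozen extracts. Your targeted method never recorded these precursors. If cytoplasmic trimming has failed, Mpl will ligate recycled tetrapeptide to UDP-MurNAc, and that product should climb as the normal pentapeptide precursor declines.

Your present panel cannot make the call because turnover fragments reflect the wall that shed them. Silencing a periplasmic L,D-transpeptidase leaves fewer tripeptide stems in the wall and can move both of your signals in the same way, without producing the unusual precursor. The second guide supports the choice of gene but cannot identify its reaction.

Next, deplete for several generations so that old wall is diluted, then isolate sacculi and profile muramidase digests. Fewer 3-3 bridges, tripeptides and glycine-exchanged stems favor a transpeptidase, especially with dimmer side-wall incorporation of a fluorescent D-amino acid. Carboxypeptidase depletion should spare labeling, and it may increase 3-3 bridges while reducing overall cross-linking, which is dimers + 2 × trimers + 3 × tetramers in molar percentages.

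Then put the targeting and control guides into a strain lacking the AmpG importer, and measure both pellets and medium. If silencing still changes anhydro-tetrapeptide, the protein probably acts before uptake. If it is cytoplasmic, that effect should disappear, and UDP-tetrapeptide should sink below UDP-pentapeptide without necessarily reaching zero.

Finally, look for a predicted signal peptide and image a full-length, working fluorescent fusion. Test the purified protein with an established carboxypeptidase as the control, looking for trimming of disaccharide-tetrapeptide but not pentapeptide.

These signatures are drawn from deletions in just one species, and partial silencing may weaken them, so verify your knockdown and avoid fixed thresholds. Also consider whether your organism has backup transpeptidases, periplasmic carboxypeptidases or an Mpl that refuses tetrapeptides. Meanwhile, list the hit only as altering the stem-length balance of turnover products.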